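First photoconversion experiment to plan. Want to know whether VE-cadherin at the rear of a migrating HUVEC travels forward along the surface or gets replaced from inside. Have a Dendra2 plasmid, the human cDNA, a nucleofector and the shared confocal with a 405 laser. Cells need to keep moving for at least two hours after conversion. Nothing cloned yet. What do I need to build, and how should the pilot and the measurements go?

Build full-length VE-cadherin with Dendra2 on its cytoplasmic C terminus, using a short linker and preferably a modest promoter. Nucleofect about 2 µg into 500,000 early-passage HUVECs, plate densely on fibronectin-coated glass, and wound 24 to 48 hours later. Choose dim, moving cells with normal junctions.

For the pilot:

- Find cells with minimal 488 nm light, which can itself convert Dendra2.
- Convert a roughly 5 µm rear patch, increasing 405 nm power from a few percent until red signal is clear.
- Confirm that converted cells match their neighbors' speed for two hours at 37°C with CO2.
- Convert a fixed cell to measure imaging bleaching.

For measurements, take shallow green and red stacks before conversion, every 30 seconds for five minutes, then every three minutes. Quantify rear, flank, front and vesicle intensities relative to the moving outline, aiming for 15 to 20 cells across three experiments.

A red patch advancing continuously along the edge supports surface travel. Red vesicles with uniform green recovery at the rear suggest replacement from inside, whereas recovery from the patch edges suggests lateral movement.

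Dendra2 alone cannot prove that protein is on the surface. To settle that, pulse-label with a nonblocking extracellular antibody, chase, and acid-strip, which leaves only the internalized label.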